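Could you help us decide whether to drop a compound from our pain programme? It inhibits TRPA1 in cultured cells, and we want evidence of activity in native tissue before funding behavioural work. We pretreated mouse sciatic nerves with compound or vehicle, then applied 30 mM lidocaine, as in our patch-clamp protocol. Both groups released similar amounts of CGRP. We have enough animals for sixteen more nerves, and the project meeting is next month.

Keep the compound for now, and spend all sixteen nerves on a repeat at 10 mM lidocaine. At 30 mM, even deleting both TRPA1 and TRPV1 can go unnoticed. Normal nerves release less than at 10 mM, while a channel-independent route, fed partly by internal calcium stores, brings deficient nerves up to meet them. An excellent inhibitor could therefore give your result.

1. Dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium, and confirm pH 7.4.
2. Assign one nerve from each mouse to compound and the other to vehicle, keeping these present throughout.
3. Wash for 30 minutes at 32°C, then collect five-minute fractions in buffer, buffer, lidocaine and buffer. Stimulate only once.
4. Subtract the second fraction's CGRP from the third's, and compare within mice.

Complete TRPA1 inhibition should remove roughly nine-tenths of release, and partial inhibition less. A clear reduction supports further work, although it cannot establish selectivity, because losing TRPV1 looks much the same. Strong, unchanged release would count against the compound.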